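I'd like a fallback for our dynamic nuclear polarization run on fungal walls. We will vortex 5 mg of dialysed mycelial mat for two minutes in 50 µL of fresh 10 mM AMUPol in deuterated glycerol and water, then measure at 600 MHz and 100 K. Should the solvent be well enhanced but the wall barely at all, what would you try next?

A response outside a dense object, with none inside, points to delivery, because a working agent does nothing where it cannot go. Greasy insecticides can appear useless against citrus psyllids until a little surfactant is added, probably aiding uptake through wax. Your solvent would vouch for the radical and microwaves, leaving the wall as the likely obstacle, so retuning would waste your session.

Don't mix for longer, since intact mycelium can remain unenhanced indefinitely that way. Grind it in the radical solution for a full 10–15 minutes with a small mortar and pestle, preferably from the outset. Repack and check the 99–105 ppm peaks. The evidence across fungi is slim, but aim for an enhancement around 30 that builds up in 3–5 seconds.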